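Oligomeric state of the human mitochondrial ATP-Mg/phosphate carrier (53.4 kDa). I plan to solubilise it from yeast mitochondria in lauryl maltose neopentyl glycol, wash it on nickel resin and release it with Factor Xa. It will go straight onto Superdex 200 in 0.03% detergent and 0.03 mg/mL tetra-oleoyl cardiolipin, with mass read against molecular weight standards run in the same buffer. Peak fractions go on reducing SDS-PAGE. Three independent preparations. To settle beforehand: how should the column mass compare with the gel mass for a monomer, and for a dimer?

The two methods measure different objects. Reducing SDS-PAGE should dissociate a dimer, so either state gives a band near 53 kDa, perhaps somewhat lower because membrane proteins often migrate fast. The column responds to the hydrodynamic size of the whole particle, including bound detergent and lipid.

The question is whether that extra material is small beside the 53 kDa separating monomer from dimer. Lauryl maltose neopentyl glycol weighs about 1 kDa per molecule, so only about 50 molecules would mimic a second subunit. A carrier with six transmembrane helices plausibly binds roughly 80 to 150 kDa of detergent and lipid, including cardiolipin at about 1.5 kDa each. Running soluble standards in the same buffer does not correct for this, because they acquire no comparable belt. The protruding regulatory domain may enlarge the apparent size further.

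A monomer should therefore appear at roughly 130 to 220 kDa, around three or four times its gel mass. A dimer would run larger still, perhaps 220 to 350 kDa, but the belt is too uncertain for either range to be diagnostic. The simple expectation of matching masses for a monomer and a twofold ratio for a dimer will fail, and a monomer could reproducibly be mistaken for a trimer or tetramer. The protein contribution must be determined separately, preferably by adding light scattering, UV and refractive index detection with conjugate analysis, or by assaying protein, detergent and lipid across the peak. A protein-only mass near 53 kDa would indicate a monomer, and one near 107 kDa a dimer.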